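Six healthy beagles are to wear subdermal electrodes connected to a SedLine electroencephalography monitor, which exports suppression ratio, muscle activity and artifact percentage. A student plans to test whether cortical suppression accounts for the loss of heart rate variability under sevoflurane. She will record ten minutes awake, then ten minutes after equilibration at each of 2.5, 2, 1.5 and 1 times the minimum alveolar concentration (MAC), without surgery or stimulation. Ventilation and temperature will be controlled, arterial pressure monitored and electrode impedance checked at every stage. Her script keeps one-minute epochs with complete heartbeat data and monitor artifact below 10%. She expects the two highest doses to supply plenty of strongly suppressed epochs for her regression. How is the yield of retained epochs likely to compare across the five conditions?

Each condition offers at most 60 epochs, and six seconds of flagged signal is enough to lose one. Awake dogs blink, pant and move, with large temporal muscles beneath the electrodes, so substantial baseline losses are likely. At 1 and 1.5 MAC, without stimulation, most of that interference should disappear while cortical activity remains largely in the tens of microvolts.

It is tempting to extend that improvement to 2 and 2.5 MAC. These correspond to roughly 4.5 to 6% sevoflurane, so strong suppression is a reasonable expectation. Hypotension could cut the deepest stage short, though pressure monitoring would make that loss obvious. Heartbeat completeness should otherwise hold, since a less variable rhythm is no harder to detect.

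However, the brain signal shrinks with depth while other electrical signals persist. Suppressed cortex produces only a few microvolts, whereas the cardiac signal is around a millivolt at the chest. If just 0.5% of that reaches the head electrodes, it equals or exceeds the cortical trace. The monitor then sees a nearly flat line carrying cardiac or ventilator pickup, perhaps interrupted by abrupt, large bursts. An algorithm designed for humans may label some of this as artifact. Good impedance confirms electrode contact but cannot prevent that classification.

Against this, the monitor is built to measure suppression and may recognize it correctly. Nothing stated establishes how its artifact flag behaves in deeply suppressed dogs, though, and the margin is small. In a minute that is 80% suppressed, flagging just one eighth of the suppressed time rejects the whole epoch. Such losses would selectively remove the observations that the regression most needs.

I would therefore expect the best yield at 1 to 1.5 MAC, a poor yield awake and, less certainly, a second decline at 2 and especially 2.5 MAC. She should not count on plentiful retained epochs at those doses. Before fixing the filter, she should compare the first dog's rejected deep epochs with the raw traces and, if true suppression is being flagged, base exclusion on waveform review in all conditions.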